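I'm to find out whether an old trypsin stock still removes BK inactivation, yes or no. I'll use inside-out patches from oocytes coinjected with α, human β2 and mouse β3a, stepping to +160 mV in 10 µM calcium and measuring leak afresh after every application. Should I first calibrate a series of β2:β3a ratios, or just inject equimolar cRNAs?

A failing seal could imitate growing steady current, but the repeated leak measurements cover that.

More interesting is that two proteins need the same limited sites, so one could crowd out the other. I'm reminded of the overexpressed receptor that lowers signalling in fly wings, probably by depriving its native relative of a partner. Indeed, my equimolar mix should look almost wholly like β2, an unexplained bias. An assembly study would need a 4- to 24-fold β3a excess and one fitted correction.

For that to mislead me, though, my conclusion must depend on the subunit proportions. Both subunits inactivate, and trypsin removes both inactivation domains. Whatever the blend, active enzyme will eventually raise the steady current and dead enzyme won't. I'm reporting no rate or composition.

Equimolar will do. I'll record inactivating currents, apply 0.05 mg/ml trypsin in zero calcium for a full digestion, and see whether inactivation disappears.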